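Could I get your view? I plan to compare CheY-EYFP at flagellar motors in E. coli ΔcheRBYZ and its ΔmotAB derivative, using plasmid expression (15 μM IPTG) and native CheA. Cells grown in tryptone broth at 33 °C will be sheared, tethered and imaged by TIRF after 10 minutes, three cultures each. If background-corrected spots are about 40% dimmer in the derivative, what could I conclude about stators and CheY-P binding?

Let's start with the deletion, because it could do more than remove stators. The motAB genes sit upstream of cheA and cheW in one operon, so a polar deletion could lower CheY-P and dim the motors. But without CheZ, dephosphorylation is slow, and modest kinase activity keeps much of the CheY phosphorylated. We would need a substantial loss of CheA activity, which a disruptive cassette could cause but an in-frame deletion is unlikely to.

Next we have the broth, IPTG and label. These are shared, so expression and maturation should be similar, and cytoplasmic fluorescence lets us check that. EYFP responds to pH, but stator proton flow is too small to shift buffered cytoplasm enough for a 40% change. The fusion also binds CheA clusters, so we should measure the spot at the tether's pivot.

Then we have shearing and the glass. With a TIRF decay length of roughly 100 nm, mutant motors would need to sit about 50 nm higher on average. Identical hooks and handling make that unlikely. Tethering also imposes a high load, and ten minutes lets stators accumulate, which defines the condition we are testing.

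Assuming the usual non-polar deletion and comparable expression, we can conclude that stators promote CheY-P binding at loaded motors, with roughly 40% less bound in their absence. Restoring the signal with plasmid-borne motAB would confirm the attribution. We cannot yet convert that into an affinity change, or say whether torque or stator presence itself is responsible.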